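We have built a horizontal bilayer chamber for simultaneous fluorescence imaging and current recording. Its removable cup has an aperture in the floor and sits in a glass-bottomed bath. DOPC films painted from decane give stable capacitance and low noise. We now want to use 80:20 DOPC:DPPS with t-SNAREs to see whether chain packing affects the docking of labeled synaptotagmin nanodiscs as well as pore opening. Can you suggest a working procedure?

The usual approach would be to add DPPS to your painting solution, but it barely dissolves in decane, whichever way the aperture faces. You could end up imaging a well-sealed membrane that is short of DPPS. Switching to DOPS would remove the packing you want to examine. Instead, deposit the lipids from water and add decane once they have rehydrated.

1. Make a 30 mM suspension in pure water. Each mass is total concentration × volume × mole fraction × molecular weight, giving about 9.4 mg DOPC and 2.3 mg DPPS for 0.5 mL.
2. Blend 5 µL with 1 µL of t-SNARE liposomes containing about 400 µM lipid and 400 nM protein. This replaces later liposome fusion.
3. Cover the aperture with the drop, keep it level and dry it in a vacuum desiccator for 60 minutes.
4. Install the cup immediately and fill its interior, the trans side, with 25 mM HEPES, 10 mM KCl, pH 7.4.
5. Press on its top to drive a little buffer through the lipid plug, supporting the cup clear of the glass.
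6. Fill the cis bath with 25 mM HEPES, 100 mM KCl.
7. Pass a fine brush wetted with plain decane across the hole and follow thinning by capacitance.
8. Replace the cis buffer to clear loose material, and add nanodiscs there once the current is quiet. Reduce the t-SNARE if you see multiple pores.

Make DOPS controls identically. Treat your chamber as an adaptation that needs validating, because support for this preparation is limited to a few recordings with 20% phosphatidylserine in DOPC. At 0.5 mM free calcium, synaptotagmin-1 should stabilize pores in DOPS only, while synaptotagmin-7 should remain responsive in DPPS. This checks incorporation indirectly. Remember when interpreting your images that the membrane still contains decane.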